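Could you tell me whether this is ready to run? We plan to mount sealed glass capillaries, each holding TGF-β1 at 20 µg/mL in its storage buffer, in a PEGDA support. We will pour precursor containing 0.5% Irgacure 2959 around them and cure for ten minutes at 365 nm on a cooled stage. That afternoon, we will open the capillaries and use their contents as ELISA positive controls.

A dilute protein going under the lamp alongside a curing polymer always makes me pause. Radicals from the initiator probably damage or tie down a small quantity of protein, which matters greatly when a small quantity is all you have. Mixed directly into this precursor, your TGF-β1 could become almost undetectable, which is why release gels are best loaded after curing.

That loss requires the protein to share a solution with the illuminated initiator, however. Yours is sealed behind glass, which neither initiator nor radicals can cross. Only the light reaches it, and this exposure by itself leaves TGF-β1 detectable by ELISA, as a positive control needs to be.

The plan is ready. Cure the support with the filled capillaries in place, then dilute their contents into the assay's range as usual.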